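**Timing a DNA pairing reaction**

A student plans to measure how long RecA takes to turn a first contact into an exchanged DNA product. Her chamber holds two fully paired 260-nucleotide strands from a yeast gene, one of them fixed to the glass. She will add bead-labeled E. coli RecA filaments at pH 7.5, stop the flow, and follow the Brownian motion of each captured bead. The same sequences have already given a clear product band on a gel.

Success in solution is misleading here, because short, fully paired targets almost never exchange at pH 7.5 in force-free bead assays. She should shorten the outgoing strand to the central 190 nucleotides. This exposes 35 nucleotides, complementary to the invader, at each end of the anchored strand, probably easing invasion. With the gel-purified hybrid, roughly 10–20% of encounters should become stable tethers. Merely lowering the pH to 6.5 gives about 5%. The evidence is narrow, so she should run a pilot alongside a RecA-free control, where capture should be rare.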